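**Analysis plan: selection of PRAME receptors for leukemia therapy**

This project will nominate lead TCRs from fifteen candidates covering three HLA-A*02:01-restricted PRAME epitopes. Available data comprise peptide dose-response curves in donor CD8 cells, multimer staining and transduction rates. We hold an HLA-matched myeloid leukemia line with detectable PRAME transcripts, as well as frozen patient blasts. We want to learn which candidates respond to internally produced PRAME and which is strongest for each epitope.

Recognition will be judged on a panel spanning different PRAME levels and two unrelated cell backgrounds. Our leukemia line alone could underpresent one epitope and cost us all its receptors. Neither pulsed peptide, which avoids processing, nor responses to the other epitopes would uncover that error.

**Targets.** We will use the leukemia line, a derivative overexpressing full-length PRAME, and an HLA-matched epithelial line given the same construct. Epitope identity will be verified. Each background will have a PRAME-negative counterpart, made by knockout where necessary.

**Measurements.** IFN-γ and target survival will be recorded at effector-to-target ratios between 1:1 and 1:50, calculated from TCR-positive cells. A pilot will set the incubation time.

**Target qualification.** Before scoring receptors, we will tabulate every target against every epitope. A pairing qualifies when at least one receptor for that epitope responds to the target while sparing its negative counterpart. Failures in other pairings will be recorded as uninterpretable. If an epitope has no qualifying target despite good peptide sensitivity, we will both boost expression and add a background.

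**Exclusion.** A candidate will be removed for lack of recognition only after failing in a qualified pairing. Reactivity toward PRAME-negative cells will also exclude it.

**Ranking.** Remaining candidates will be compared within epitopes. Activity in purified, transduced CD4 cells will identify coreceptor independence and help resolve similar CD8 curves. Multimer intensity will not determine rank.

**Confirmation.** Leads will be tested on HLA-matched, PRAME-positive patient blasts, because engineered targets cannot establish presentation in disease.

**Uncertainty.** This precaution rests on limited experience with a hepatitis B epitope, where the cause remains unresolved. If our targets disagree, we will grade PRAME expression in one background, then compare backgrounds carrying the same construct at similar PRAME and HLA levels.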